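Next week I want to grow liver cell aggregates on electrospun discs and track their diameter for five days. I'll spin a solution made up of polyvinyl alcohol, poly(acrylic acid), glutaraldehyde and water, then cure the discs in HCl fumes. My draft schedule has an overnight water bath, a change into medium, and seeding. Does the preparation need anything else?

I'd change that bath if I were relying on a short adhesion peptide spun into the fibers. Water gradually draws such peptides out, leaving cells to clump or detach, so those discs go into 1 M NaOH for 12 hours first and then into medium.

My ingredient list has no peptide, so I have none to lose. Cells do cluster on plain PVA over prolonged culture, and clusters are what I want to measure. I'll keep the water bath, rinse with medium until the pH is steady, and seed.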